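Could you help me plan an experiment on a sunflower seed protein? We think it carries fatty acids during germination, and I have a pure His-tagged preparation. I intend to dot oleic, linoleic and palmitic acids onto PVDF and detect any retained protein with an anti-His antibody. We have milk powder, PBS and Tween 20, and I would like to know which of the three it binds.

The natural first move is an hour in milk before adding protein, but that can leave fatty acid spots faint and erratic, possibly because milk proteins cover them. Instead, prepare fresh 5% skimmed milk in PBS with 0.1% Tween 20, and add your seed protein at 1–5 µg/mL. Lay the dried membrane straight into this, so that binding and blocking proceed together. After 1.5 hours of rocking at room temperature, wash and probe. Few proteins have been examined this way, so compare a pre-blocked duplicate using identical protein incubation and exposure times.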